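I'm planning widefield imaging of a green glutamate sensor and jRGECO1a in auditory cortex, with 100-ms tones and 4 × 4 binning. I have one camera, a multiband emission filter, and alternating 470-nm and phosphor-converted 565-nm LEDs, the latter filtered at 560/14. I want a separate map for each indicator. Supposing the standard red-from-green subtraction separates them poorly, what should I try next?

Best answer. Your subtraction treats one channel as pure because its illumination ought to excite only one molecule. But if anything else responds, its light inherits that molecule's label. The same trap catches people who excite proteins at 295 nm to see only tryptophan. Some proteins emit even with the tryptophan removed, probably from ionized tyrosine.

Your unexpected emitter would be the glutamate sensor. It would weaken red ΔF/F and could make the maps look artificially similar. Raising the subtraction coefficient would eat into genuine green signal while leaving the red frames contaminated.

Check the lamp first. Phosphor-converted 565-nm LEDs put out some light near 425 nm, which can get through a 560/14 and excite green indicators. How much this matters depends on your sensor and optics. Stack a 450-nm longpass with that excitation filter, and image a green-only specimen before and after. If it dims more than the longpass's ordinary loss explains, retake affected recordings with both filters, then redo the subtraction.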